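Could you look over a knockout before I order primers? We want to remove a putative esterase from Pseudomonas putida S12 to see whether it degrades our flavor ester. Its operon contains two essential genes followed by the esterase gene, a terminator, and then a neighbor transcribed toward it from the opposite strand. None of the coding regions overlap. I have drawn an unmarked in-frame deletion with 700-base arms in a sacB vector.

Go ahead as drawn. In-frame deletions can fail when essential genes lie downstream and depend on a promoter or stabilizing sequence inside the removed DNA. Your target comes last in its operon, so there is no downstream essential gene for a cassette promoter to support.

Select integrants, grow them without antibiotic, and plate on sucrose. Screen about a dozen colonies with primers outside the arms, expecting roughly half to carry the deletion if it has no fitness cost. Confirm vector loss, sequence the junction, and run your ester assay.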